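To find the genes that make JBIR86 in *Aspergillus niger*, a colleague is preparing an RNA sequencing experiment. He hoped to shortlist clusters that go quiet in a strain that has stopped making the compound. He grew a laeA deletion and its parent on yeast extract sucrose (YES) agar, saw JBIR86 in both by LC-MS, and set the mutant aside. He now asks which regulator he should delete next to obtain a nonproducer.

He may already have his nonproducer. YES supports plentiful metabolites, but it also bypasses the LaeA requirement for JBIR86, asperrubrol and atromentin. Czapek yeast autolysate (CYA) agar reveals that requirement and suits this comparison better. Before deleting anything else, he should regrow both strains on CYA for seven days at 25 °C in darkness and repeat the LC-MS, since the effect is established in only one lineage. If only the parent makes JBIR86, he should collect RNA from CYA cultures. On YES, the relevant cluster could stay active in both strains and miss his shortlist.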